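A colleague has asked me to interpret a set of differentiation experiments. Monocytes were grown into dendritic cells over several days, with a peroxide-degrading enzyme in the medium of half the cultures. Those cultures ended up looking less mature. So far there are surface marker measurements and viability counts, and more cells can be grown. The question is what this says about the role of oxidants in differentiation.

My first thought is that an outside sink draws peroxide out of the cells. But that only predicts lower intracellular levels if production holds steady, and these cells had days to adjust. Their oxidant signal can actually climb by half or more. Compensation is an unproven explanation and the evidence is narrow, so I need measurements from our own cultures.

I'll ask for both compartments, early and at harvest. Amplex UltraRed with peroxidase will tell me whether the medium lost H₂O₂. CellROX will give me a separate cellular outcome, expressed per donor as treated over untreated median fluorescence, each corrected for its own unstained background. Bright cells would be compatible with successful scavenging.

Causation needs one more experiment. Both arms should receive vehicle, DPI or MitoQ, titrated to dim the signal while keeping cells healthy. If maturation returns in the enzyme arm, I'll favor increased intracellular oxidants. If the drugs imitate or strengthen the enzyme's effect, I'll favor depletion. Neither outcome will identify the oxidant or where it is made.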